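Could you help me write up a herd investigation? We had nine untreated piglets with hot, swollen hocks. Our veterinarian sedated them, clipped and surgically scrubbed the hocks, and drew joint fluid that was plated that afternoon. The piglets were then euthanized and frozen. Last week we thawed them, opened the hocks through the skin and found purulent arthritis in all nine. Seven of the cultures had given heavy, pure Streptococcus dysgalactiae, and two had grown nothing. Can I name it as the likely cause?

Yes, you can. Freezing would concern me if the cultures had come from swabs passed through the skin of the thawed bodies. Skin bacteria can multiply during thawing, survive a quick flaming and follow the blade inside. That kind of sampling calls for 70% alcohol ahead of the flame, with normal-looking joints swabbed first as controls.

Your fluid, however, came from living animals through surgically prepared skin, and it was collected before anything entered the freezer. Nothing that later happened to the carcasses could have reached those plates, so read them in the ordinary way.

Tabulate each piglet's isolate, amount of growth and lesions. Report the seven as arthritis attributable to S. dysgalactiae, since heavy, pure growth of a recognized pathogen from a purulent joint is strong evidence. List the other two as culture-negative purulent arthritis, bearing in mind that a negative plate does not exclude infection. Then request susceptibility testing to guide treatment. You have no need to go back and swab the carcasses.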